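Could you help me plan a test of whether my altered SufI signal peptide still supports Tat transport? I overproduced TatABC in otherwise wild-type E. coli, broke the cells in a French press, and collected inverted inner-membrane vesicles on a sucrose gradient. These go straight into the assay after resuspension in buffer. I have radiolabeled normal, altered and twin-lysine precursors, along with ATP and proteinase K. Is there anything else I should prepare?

Protected bands arise when energized vesicles import precursor beyond the protease's reach. Membranes rebuilt from detergent need the glycolipid MPIase added back, but yours were never solubilized and retain their own, so run the ordinary assay.

Incubate each precursor with vesicles, 1 mM ATP, 1 mM MgSO4 and an ATP-regenerating system at 37°C for 45 minutes. Apply 0.5 mg/mL proteinase K at 25°C for 20 minutes, then acid-precipitate. Compare loading-corrected protected fractions, counting precursor and mature forms. Use twin-lysine substrate, a protonophore and digestion in detergent as negative controls.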